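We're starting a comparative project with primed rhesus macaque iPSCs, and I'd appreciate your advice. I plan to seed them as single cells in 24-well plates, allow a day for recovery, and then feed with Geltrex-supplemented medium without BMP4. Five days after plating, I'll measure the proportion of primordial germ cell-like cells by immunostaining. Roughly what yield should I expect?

You could get none, and the recovery day is the part I would revisit. Primed human cells overlaid a day after seeding form mostly epiblast-like cysts or amniotic tissue by day 5, without germ cell-like cells. When overlaid at two hours, they give a few percent by day 3 with no added BMP4. That pattern is known in human cells, so for macaque it is a risk to check rather than a yield forecast.

Here is how I would run your first plate.

1. Confirm that your TFAP2C, NANOG and SOX17 antibodies recognise the macaque proteins. If you have a primed human line, include it as a reference for the matrix lot and stain.
2. Coat with 1% Geltrex. Seed early and late wells from the same tube at 30,000 cells/cm², with 10 µM Y-27632. The human recipe uses mTeSR. If your cells need another medium, use it in both groups.
3. After two hours, replace the medium in the early wells with medium containing 4% (v/v) Geltrex and the same concentration of Y-27632. Keep both features, because although timing is the likely influence, the human outcomes also differ in inhibitor overlap and day of scoring.
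4. At 24 hours after seeding, put all wells into 4% Geltrex medium lacking Y-27632, and change it daily.
5. Harvest both groups on day 3 and again on day 5. Report cells bearing all three markers as a percentage of total cells. Well-formed cysts are no evidence that germ cell-like cells are present.

If the late group reaches the same yield by day 5, your recovery day only delays things. If both are blank, look into the line, matrix and antibodies before claiming a species difference. If the early group is clearly higher at both harvests, drop the recovery day and build the project on the full two-hour schedule.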